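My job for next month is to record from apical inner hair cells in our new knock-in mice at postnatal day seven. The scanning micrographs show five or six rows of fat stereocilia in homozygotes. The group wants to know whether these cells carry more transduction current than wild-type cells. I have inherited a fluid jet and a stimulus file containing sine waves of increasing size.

That file could hide the very increase we want to measure. Small waves may leave rows understimulated, and big ones may split the bundle first. I'll settle on a harmless amplitude and play it twice, inserting an excitatory step that I enlarge gently until response two grows no further. Then I'll compare R = I2/I1, the second peak-to-peak current over the first, across genotypes. R above one would suggest current that the sine alone overlooks. Since this rests on little evidence, I'll also run pairs without the step to rule out simple repetition.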